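Dear colleague,

When a chemical aimed at a transporter's inward-facing cysteine only halves binding, it is easy to conclude that the modified protein still half works. In fact, too little reagent may be getting through the cell membrane, even if it is sold as permeant. Permeabilize the cells adequately and inhibition can become complete.

Consider also peptide released by leaky E. coli in reactors. Chromatography of acidified, clarified broth can find almost none, probably because vesicles keep it enclosed, although added free peptide assays perfectly. In each case, a limit on passage masquerades as a small effect.

Your project brought these to mind.

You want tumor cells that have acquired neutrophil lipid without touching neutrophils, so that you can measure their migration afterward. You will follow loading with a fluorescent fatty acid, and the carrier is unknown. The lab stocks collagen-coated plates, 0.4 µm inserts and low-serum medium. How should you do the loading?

Whatever keeps two populations apart also decides what can travel between them, and an undelivered dose looks like an ineffective one. An insert would stand where the cell membrane stands for that reagent, possibly excluding large vesicles and droplets. You might dismiss an effect on migration using cells that received hardly any lipid. Showing that albumin-bound probe crosses would reassure you as falsely as the free peptide does. Detergent is no help here, since you need intact carriers and living cells.

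Inserts can miss transfer that conditioned medium reveals, so please load by both routes, at matched donor-to-recipient ratios. Condition dye-free medium with washed, labeled neutrophils for 24 hours. Spin for five minutes at 300 × g, keep the floating lipid, and check that no donors remain. Add 500 µL per well of a 24-well plate, fresh and unfiltered. If only this loads the cells, use it for your migration work and investigate large carriers.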